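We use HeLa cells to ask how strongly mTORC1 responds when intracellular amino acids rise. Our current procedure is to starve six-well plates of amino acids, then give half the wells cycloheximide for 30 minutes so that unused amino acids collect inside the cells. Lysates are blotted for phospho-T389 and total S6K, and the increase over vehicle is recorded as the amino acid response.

Replace cycloheximide with direct amino acid addition. The drug stops replacement of NPRL2, a subunit of the mTORC1 inhibitor GATOR1, potentially inflating the response. Tagged, overexpressed NPRL2 halves in roughly 15 minutes, though native protein may last longer.

1. Starve for 50 minutes to lower baseline signaling.
2. Restore normal amino acid concentrations, including glutamine, for 10 minutes, which lets NPRL2 synthesis continue.
3. Compare phospho-T389/total S6K with mock-treated starved wells to isolate the response.
4. If cycloheximide is unavoidable, track NPRL2 throughout, because activation after it falls cannot be credited to amino acids alone.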